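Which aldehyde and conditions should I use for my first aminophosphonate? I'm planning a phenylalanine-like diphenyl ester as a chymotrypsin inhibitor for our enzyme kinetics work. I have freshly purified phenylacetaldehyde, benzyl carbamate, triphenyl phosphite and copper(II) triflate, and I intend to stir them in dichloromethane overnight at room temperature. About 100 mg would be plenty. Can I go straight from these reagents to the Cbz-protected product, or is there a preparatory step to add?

Most people would just combine those three components with the catalyst, and here that is the right move. You are describing a standard Birum-Oleksyszyn condensation, and copper(II) triflate in dichloromethane suits diphenyl esters.

The case that calls for a change of starting material is a lysine analogue, where the aldehyde has to bring a masked amine through the reaction. Doubly Boc-protected 5-aminopentanal yields 5% or less, so people condense 5-azidopentanal and reduce the azide afterwards. Phenylacetaldehyde has no amine to mask. The only nitrogen in your product comes from benzyl carbamate, and it arrives already carrying the Cbz group you want.

Dissolve the aldehyde, carbamate and phosphite in dichloromethane, add a catalytic amount of copper(II) triflate, and stir at room temperature for about 16 hours. Wash out the catalyst, dry and concentrate the organic layer, and purify by chromatography or crystallisation. Characterise the product as you would any new batch, and handle it with the care due to a reactive protease inhibitor. Go ahead with the reagents on your shelf.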